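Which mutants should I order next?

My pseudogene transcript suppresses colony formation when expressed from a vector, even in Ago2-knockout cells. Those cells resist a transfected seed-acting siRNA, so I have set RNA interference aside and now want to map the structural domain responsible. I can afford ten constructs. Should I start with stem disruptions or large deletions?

Spend three constructs on controls first, because your mutants might really be altering seed-bearing fragments. Knocking out Ago2 sometimes stops transfected siRNAs without stopping expressed shRNAs. Express two known seed-acting shRNAs and a scramble with your transcript's vector type, selection and schedule. Check expression and count colonies relative to scramble within each genotype. Setting RNAi aside is justified only if the knockout restores the shRNA cultures' colonies. If it doesn't, design mutants with both mechanisms in mind. Labs get mixed results on this, so see how your own cells behave.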